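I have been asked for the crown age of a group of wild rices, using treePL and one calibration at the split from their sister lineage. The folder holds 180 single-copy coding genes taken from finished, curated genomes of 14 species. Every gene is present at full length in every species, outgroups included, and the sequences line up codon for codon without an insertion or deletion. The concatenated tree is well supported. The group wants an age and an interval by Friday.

Do I need several versions of this matrix? The crown age is roughly the calibration age times the ratio of crown depth to calibrated node depth, both in substitutions per site. When divergent outgroups are hard to align, or some samples are only partly assembled, processing choices can shift that ratio while leaving relationships intact. Bootstraps cannot reveal this, so with such data I would date alternative alignments and completeness filters.

Here, though, every species has every gene in full, and there are no gaps to place. A codon-aware aligner would return the same columns, and any completeness threshold would keep all 14 species. I would be dating identical matrices, so one is enough.

I will estimate branch lengths, prime treePL and choose smoothing by cross-validation. Then I will date the best tree and its bootstrap replicates, and report the crown age with the central 95% of replicate ages. As always, I will state that the interval is conditional on the calibration and clock model.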